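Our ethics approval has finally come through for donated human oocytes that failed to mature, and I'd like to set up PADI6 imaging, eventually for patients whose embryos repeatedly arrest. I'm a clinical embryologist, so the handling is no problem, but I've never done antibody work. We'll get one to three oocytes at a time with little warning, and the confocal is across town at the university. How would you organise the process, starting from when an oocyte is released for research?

Fix and stain each oocyte on the day of release, and batch only the imaging. In fixed mouse oocytes, an overnight primary, or even a night in buffer before staining, can turn cytoplasmic PADI6 into a false cortical ring, probably because incompletely fixed protein moves. This varies between labs and needs checking in human oocytes.

Confirm consent, photograph it, and record stage and hours since retrieval. Thaw an aliquot of 4% methanol-free formaldehyde, fix for 30 minutes at room temperature outside the IVF lab, and wash.

Permeabilise in 0.5% Triton for 20 minutes, block in 3% BSA for an hour, and incubate in anti-PADI6 for one hour at room temperature (try 1:100). If it's late, wash and refrigerate overnight here. Follow with fluorescent secondary (1:500) and Hoechst for two hours, washing three times after each antibody. Refrigerate individually in sealed PBS/0.1% PVA and image within a few days. Transport in sealed chambered coverslips, protected from light.

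Practise on mouse oocytes, including no-primary controls, then confirm human reactivity. Compare prompt and delayed staining and imaging to see what storage is safe. PADI6 is abundant, so also check antibody penetration before believing a cortical ring.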